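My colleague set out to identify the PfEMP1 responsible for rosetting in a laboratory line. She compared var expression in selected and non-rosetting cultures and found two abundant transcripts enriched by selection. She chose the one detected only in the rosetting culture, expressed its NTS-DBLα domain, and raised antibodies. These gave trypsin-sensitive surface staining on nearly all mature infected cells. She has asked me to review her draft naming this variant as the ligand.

The usual approach is to pick the exclusive transcript and confirm it by staining, but a passenger displayed alongside the adhesin passes both checks. The discarded variant could be the ligand despite its low expression in non-rosetting parasites. She should make its NTS-DBLα and antibodies too, then compare both variants side by side for erythrocyte binding and rosette disruption. The draft should name whichever has staining and both functional results behind it. Support for co-display remains sparse, so she would need two-color staining with specific antibodies before claiming that as well.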